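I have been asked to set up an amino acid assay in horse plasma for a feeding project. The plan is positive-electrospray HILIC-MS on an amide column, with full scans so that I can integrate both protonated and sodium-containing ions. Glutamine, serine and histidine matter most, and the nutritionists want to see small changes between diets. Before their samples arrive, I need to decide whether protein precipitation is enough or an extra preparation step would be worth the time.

Plasma is salty, and sodium suppresses ionization where it elutes, so cation exchange is worth trying. What I most need to settle is how I will score it. My instinct would be to look for smaller sodium adducts. But in human plasma on an amide column, this cleanup cuts the sodium cluster peak more than tenfold while most amino acids eluting after sodium gain [M+2Na−H]⁺ area, probably because relief from suppression outweighs the loss of sodium. My instinct could make me discard a good preparation.

That rise isn't established for horses, so I will start with a pool, prepared three times with cleanup and three times without.

For each cleaned replicate, I will add 300 µL of cold acetonitrile to 100 µL of plasma and centrifuge. The supernatant goes through a 30 mg Oasis MCX cartridge conditioned with methanol and water, and I keep the flow-through. I elute with 500 µL of methanol and then 500 µL of 1:1 methanol:water, each containing 0.0125% ammonium hydroxide. I dry the three fractions together and redissolve them in 100 µL of 90% acetonitrile. The controls get the same treatment without the cartridge. I also need an extraction blank, since cartridges shed plasticizers that elute early.

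To see where suppression lies, I will infuse labelled amino acids after the column during extract and solvent blank injections. For each protonated ion, I plot 100 × (extract signal / blank signal) − 100 over time and look for negative stretches. Sodium adducts can saturate, so before quantifying I will require five of eight spiked levels to fall within ±15% of nominal.

Then I read the sodium formate band at m/z 226.95 for salt removal, and each target's absolute [M+H]⁺ and [M+2Na−H]⁺ areas, separately, for benefit. If the band shrinks and my targets improve, I adopt the cartridge, even with larger adducts. Otherwise, I stay with precipitation.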